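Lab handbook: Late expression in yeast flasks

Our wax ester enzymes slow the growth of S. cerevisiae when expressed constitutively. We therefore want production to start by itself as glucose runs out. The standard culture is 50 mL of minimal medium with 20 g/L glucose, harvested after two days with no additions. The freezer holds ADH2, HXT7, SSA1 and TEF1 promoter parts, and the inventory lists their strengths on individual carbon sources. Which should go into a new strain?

1. Start with SSA1, which peaks near 48 hours. For one-day runs, start with HXT7. Do not rank by the inventory's ethanol column: after glucose exhaustion, ADH2 may deliver only a few percent of its ethanol-grown output.

2. Fuse all four promoters to GFP, using one terminator and one integration site, so that copy number cannot distort the ranking.

3. Run the real two-day batch with 100 mM MES to limit acidification. This step matters most, because expression depends on how cells came to be using ethanol.

4. Sample early, four-hourly around the shift, and through harvest. Measure glucose and ethanol, since timing varies with inoculum and strain.

5. Immediately record 5,000 to 10,000 cells. Correct for size using channel means: N = FL / sqrt(FSC × SSC). Report 100 × (N / Nref − 1) against a parallel GFP-free culture.

6. Require low early and high late signal. Stress can make SSA1 leak, and lingering GFP does not prove ongoing transcription.

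7. Test the best two with the real enzyme, as SSA1's support is thin and reporter-based. Measure titre as well as growth, because a healthy culture may be producing almost nothing.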